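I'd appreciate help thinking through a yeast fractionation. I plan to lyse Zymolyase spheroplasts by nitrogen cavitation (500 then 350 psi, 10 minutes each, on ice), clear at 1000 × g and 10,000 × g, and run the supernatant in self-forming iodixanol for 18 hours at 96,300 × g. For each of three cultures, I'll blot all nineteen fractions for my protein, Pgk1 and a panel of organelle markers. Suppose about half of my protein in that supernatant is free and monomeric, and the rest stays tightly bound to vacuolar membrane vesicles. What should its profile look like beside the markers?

The protein first passes through lysis and clearing. Intact vacuoles and large fragments can be lost in the pellets, but the stated half-and-half split applies to the supernatant, so those losses affect only extrapolation to whole cells. Broken vacuoles also release proteases, which could erode either pool over 18 hours. Cold buffers with inhibitors should limit this, and comparing summed fractions with the input would reveal substantial loss.

In the gradient, the bound half travels with its vesicles to their buoyant density, normally towards the light end. The free half behaves differently. A typical monomer moves only roughly a centimetre or less through cold, viscous iodixanol during this run, so it will not form a sharp equilibrium band. Its distribution largely reflects loading, with some drift towards the dense end. Pgk1, itself a soluble monomer, experiences the same conditions and is a suitable guide, although a large size difference would offset the profiles somewhat.

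Variation in breakage or gradient formation could move peaks by a fraction or two between cultures. However, the protein and markers are read from the same fractions and move together. Interpretation would fail only if vacuolar and soluble profiles became indistinguishable, which such small shifts are unlikely to cause.

The expected profile is therefore the sum of two components: a peak following the vacuolar membrane marker and a broad distribution resembling Pgk1, each containing about half the total signal. If the sample is mixed throughout the iodixanol, the free component will span many fractions and may look faint in each lane. The split should be judged from summed signal, allowing for soluble protein beneath the vacuolar peak, rather than from peak heights.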